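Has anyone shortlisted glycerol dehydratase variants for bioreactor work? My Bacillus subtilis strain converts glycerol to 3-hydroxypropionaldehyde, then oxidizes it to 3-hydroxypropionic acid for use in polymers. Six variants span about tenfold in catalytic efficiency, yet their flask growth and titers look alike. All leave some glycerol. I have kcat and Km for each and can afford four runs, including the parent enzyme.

The usual move is to pick the fastest to use up the glycerol, but your aldehyde is toxic. At reactor flux, overproducing it can stall cells and leave glycerol too, so an unimpressive slow variant might finish ahead.

Estimate each rate as kcat × S/(Km + S) over plausible glycerol concentrations. Beside the parent, run your best flask strain, the slowest one that keeps its titer, and one covering the biggest remaining jump in rate. There is too little evidence to promise that slow wins, so track biomass, glycerol and product, and replicate whichever leads.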